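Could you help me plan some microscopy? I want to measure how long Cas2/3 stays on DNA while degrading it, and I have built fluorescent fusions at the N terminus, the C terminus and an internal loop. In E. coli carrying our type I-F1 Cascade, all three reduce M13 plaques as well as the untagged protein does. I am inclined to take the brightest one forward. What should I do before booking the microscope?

First establish that your fusion degrades DNA, or you may spend months timing a stalled enzyme. Your plaques leave this open, because I-F1 Cascade can hold M13 down with no Cas2/3 in the cell.

1. Repeat the infection with Cas2/3 omitted. If protection is unchanged, disregard plaques when choosing a tag.

2. Transform the fusion strains, the untagged strain and the Cascade-only strain with a multicopy plasmid bearing a PAM and full-length matching protospacer. Run a non-target plasmid in parallel. Plate dilutions with inducer, selecting for all plasmids, on at least three independent occasions.

3. Divide non-target by target colonies per microgram. Expect a marked effect from Cascade itself, and credit a fusion only with interference beyond it. The untagged strain must exceed that baseline by clearly more than the scatter between repeats.

4. Purify the fusion closest to untagged performance. With Cascade and a suitable metal, such as manganese, look for ATP-dependent destruction of target DNA while non-target DNA survives.

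Let brightness decide only among fusions that pass. Then you have grounds for relating dwell times to degradation.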